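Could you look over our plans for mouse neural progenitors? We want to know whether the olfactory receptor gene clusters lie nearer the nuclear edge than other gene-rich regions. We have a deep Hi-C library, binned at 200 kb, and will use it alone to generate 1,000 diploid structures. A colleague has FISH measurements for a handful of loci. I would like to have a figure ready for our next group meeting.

A quick model could put your clusters at the wrong depth while folding each chromosome convincingly. This happens when contacts between chromosomes are discarded below about 1%. Each is rare, but there are so many that their combined pull arranges the nucleus. Even a threshold of 0.008 removes too much of it.

Give interchromosomal contacts their own final threshold of about 0.002. That means deliberately keeping pairs that touch in just two of your thousand structures. Start with the frequent contacts and admit rarer ones in rounds, alternating contact assignment and coordinate optimization until each round converges.

Repeat the build from independent starts. If the clusters move more between the last thresholds than between repeats, their positions still depend on the threshold. Having few violated restraints is no reason to finish sooner, since an omitted contact cannot register a violation.

Keep the FISH measurements out of the fit and compare them with the model before making the figure. Support for 0.002 comes only from simulations without ligation noise, so this check matters.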